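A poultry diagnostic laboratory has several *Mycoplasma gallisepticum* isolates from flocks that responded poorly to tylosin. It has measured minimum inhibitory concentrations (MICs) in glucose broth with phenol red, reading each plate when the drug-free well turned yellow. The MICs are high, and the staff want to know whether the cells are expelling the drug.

A well turns when enough acid accumulates. For a fixed inoculum and reading time, this requires roughly a threshold growth rate, T. Write the actual rate as r × f(c), where f falls from one as antibiotic concentration c rises. At the MIC, f(c) = T/r.

Now add a pump inhibitor that merely slows growth to a fraction g of normal. The condition becomes f(c) = T/(rg), which is met at a lower c. The MIC falls without any efflux, so a meaningful comparison requires g close to one.

Borrowing a dose cannot guarantee this. Reserpine at the customary 20 µg/mL inhibits *M. hyopneumoniae*, whereas 5 µg/mL can spare growth and still lower macrolide MICs several hundredfold. That evidence is narrow, so check *M. gallisepticum* directly.

Incubate antibiotic-free cultures with 0, 5, 10 and 20 µg/mL in matched solvent. Choose the highest dose causing no color delay, going lower if necessary, and confirm that daily colony counts match the control's over 96 hours. Then divide the MIC without reserpine by the MIC with it. A reproducible ratio of at least four supports efflux.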